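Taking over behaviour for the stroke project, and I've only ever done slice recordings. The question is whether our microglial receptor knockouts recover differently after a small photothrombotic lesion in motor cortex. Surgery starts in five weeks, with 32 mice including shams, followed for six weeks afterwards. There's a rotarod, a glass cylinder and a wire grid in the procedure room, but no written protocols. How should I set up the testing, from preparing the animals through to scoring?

Make the grid and cylinder your main tests, since rotarod often misses small cortical lesions.

1. Confirm ethical approval, then practise filming and scoring on spare mice.
2. Handle daily for a week, starting three weeks before surgery. Randomise surgery within genotype and sex, and blind the tester.
3. Train on the rotarod for three days (three trials daily, 4 to 40 rpm over 300 seconds), then collect all baselines.
4. Test on days 3 and 7, then weekly, at consistent times, with rotarod last.
5. Film five minutes of grid walking from below, scoring each forelimb's faults as a percentage of steps.
6. Film about 20 cylinder rears, using mirrors, scoring left, right and simultaneous contacts.

Analyse with a mixed model, and measure lesion volumes, because smaller infarcts can masquerade as better recovery. Repeated rotarod practice may hide a genotype difference, so don't take matching latencies alone as equal recovery.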